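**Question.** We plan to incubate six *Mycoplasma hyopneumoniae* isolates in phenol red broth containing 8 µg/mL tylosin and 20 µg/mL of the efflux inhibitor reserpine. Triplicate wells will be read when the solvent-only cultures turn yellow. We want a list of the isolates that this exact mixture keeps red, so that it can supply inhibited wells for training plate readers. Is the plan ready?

**Model answer.** An inhibitor is being applied at a substantial dose to the same cells whose health generates the signal. In such designs, general harm can be credited to a specific action. Indeed, 20 µg/mL reserpine, although customary in other mycoplasmas, slows this species by itself. Acid production lags, which can falsely suggest that blocking a pump has restored antibiotic sensitivity. An efflux test would therefore start at 5 µg/mL.

That mistake, however, requires a claim about why growth was suppressed. Here we ask only whether a fixed mixture keeps a well red. Reserpine may well contribute directly, but an isolate belongs on the list whichever ingredient holds it back.

The plan is ready. Keep both concentrations, read the triplicates when their controls turn, and list the isolates whose wells stay red.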